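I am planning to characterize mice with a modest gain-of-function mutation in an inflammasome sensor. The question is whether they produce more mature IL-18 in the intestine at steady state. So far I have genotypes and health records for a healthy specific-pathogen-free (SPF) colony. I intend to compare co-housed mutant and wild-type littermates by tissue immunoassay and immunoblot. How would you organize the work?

The detail that matters is that you are seeking a modest effect in a colonized intestine. Commensals already induce substantial IL-18 there, so the genotypes may look identical however carefully you match them. Compare them germ-free as well. The wild-type background then nearly disappears, and IL-18 driven by the mutation can stand out.

1. Start with serum and pilot tissues from the present colony. Serum IL-18 may reveal a phenotype that gut samples miss. If the tissues clearly differ, you can detect the effect without rederivation, but a negative result settles nothing.
2. Ask a gnotobiotic facility to transfer heterozygous embryos into germ-free recipients. Budget several months, including breeding.
3. Intercross the heterozygotes for homozygous mutant and wild-type littermates. Hold them in isolators until harvest, confirming sterility by culture and 16S PCR.
4. Form four age- and sex-matched groups, with each genotype under each housing condition. Size them from the pilot variance.
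5. Collect serum, then flush, weigh and snap-freeze whole ileum and colon. Isolated epithelium may show only precursor.
6. Assay all groups together, normalizing to weight or total protein. Blot each mouse separately to resolve 24 kDa precursor from 18 kDa mature IL-18.
7. Verify that wild types have far less IL-18 when germ-free.
8. For each segment, estimate the interaction as (mutant − wild type) in germ-free mice minus (mutant − wild type) in SPF mice. A clearly positive value supports masking.

Require a stronger cleaved band before reporting increased maturation, since extra precursor can raise an immunoassay reading. Do not count on shortcuts: stimulation may drive both genotypes equally, and antibiotics are an incomplete, unvalidated substitute.

The evidence for masking is limited, and its mechanism is unproven. Your SPF groups let you test it and protect against losing a phenotype that requires microbial ligands. Caspase-1 dependence, cellular source and disease relevance each need separate experiments.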